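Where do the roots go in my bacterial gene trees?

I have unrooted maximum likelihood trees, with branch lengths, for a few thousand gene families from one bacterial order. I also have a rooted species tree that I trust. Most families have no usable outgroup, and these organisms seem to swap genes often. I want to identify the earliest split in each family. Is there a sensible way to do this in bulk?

Most people would run duplication-transfer-loss parsimony with default loss/duplication/transfer costs of 1/2/3, or make transfers cheaper because they are common. Use 1/2/5 instead. Expensive transfers give better roots even when transfer is frequent, possibly because cheap ones let wrong roots fit, although that explanation is untested.

Even tuned parsimony suffers from tree error, and heavy transfer drives its roots toward the tips. So begin with minimal ancestor deviation (MAD), which both problems barely affect. It chooses the root minimizing the root mean square of 2d(a,i)/d(i,j) − 1 over leaf pairs i and j, where a is their common ancestor under that root and d is path length.

Reconcile the MAD trees with your species tree and count transfers per leaf. Switch to the 1/2/5 parsimony root only up to roughly 0.05, or 0.1 for nearly error-free trees.

Finally, divide the smaller root clade's leaf count by the larger's. Widespread families should resemble the species tree, provided transfers rarely cross its deepest split. This check is indirect, and MAD weakens as lineages depart from a molecular clock.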